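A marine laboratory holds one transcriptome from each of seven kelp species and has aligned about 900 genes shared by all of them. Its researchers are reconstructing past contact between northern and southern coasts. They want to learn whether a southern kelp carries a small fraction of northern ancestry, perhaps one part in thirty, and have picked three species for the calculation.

Each gene's history reflects ancestral variation and any exchanges between lineages. Weak introgression alters only a few of those histories, and single sequences give limited information about the background. Because bpp estimates that background from the species and events supplied, changing either can create or erase decisive support.

It follows that both must be varied. Analyse triplets, intermediate sets containing lineages with major exchanges, and all seven kelps, fitting the larger sets with and without those exchanges. Accept northern ancestry only if support persists throughout. Any disagreement leaves it unresolved.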